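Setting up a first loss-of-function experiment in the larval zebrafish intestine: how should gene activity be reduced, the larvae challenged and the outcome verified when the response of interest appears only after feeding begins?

Use F0 CRISPR knockouts, because injected morpholinos usually fade before feeding starts at 5 days. Inject about 1 nl of 5 µM Cas9 complexed with three guides per gene at the one-cell stage, with non-targeting guides in sibling controls.

For genes acting in the pinocytic mid-intestinal enterocytes, you can instead soak larvae in 20 µM ordinary morpholino or control oligo from 24 hours before feeding through the challenge. Knockdown is partial and not widely tested, so measure it and score within that segment.

At 6 days (7 if soaking), feed 5% chicken egg yolk emulsion for 2 to 4 hours at 28°C, keeping unfed groups for both treatments. Rinse, then score only larvae with food in the gut, since poor feeding mimics a weak response.

Pilot sampling times over 24 hours, then measure your response blind across three clutches, by imaging about 20 larvae per group or by qPCR on pools of 15 guts. For CRISPR, sequence the targets in eight individuals, aiming for over 80% editing. Confirm hits with independent guides, a second oligo or a stable mutant.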